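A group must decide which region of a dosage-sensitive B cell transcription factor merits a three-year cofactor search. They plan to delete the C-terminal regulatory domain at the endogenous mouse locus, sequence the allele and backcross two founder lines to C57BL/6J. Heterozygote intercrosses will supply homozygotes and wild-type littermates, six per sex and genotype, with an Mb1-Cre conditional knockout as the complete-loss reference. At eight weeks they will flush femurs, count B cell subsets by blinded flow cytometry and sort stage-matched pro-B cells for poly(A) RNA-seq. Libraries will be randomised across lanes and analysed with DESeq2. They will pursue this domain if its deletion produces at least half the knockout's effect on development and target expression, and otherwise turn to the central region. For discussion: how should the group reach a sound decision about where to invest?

The decision rests on how closely the deletion resembles the knockout, so we should work out what could produce that resemblance. Cell counts and target transcripts report total transcription factor activity, which depends on both how much protein reaches the nucleus and how well each molecule works.

Some worries are already contained. Sequencing and two backcrossed founder lines make stray edits an unlikely explanation. Sorting stage-matched cells limits expression differences caused by shifting populations, provided the knockout retains pro-B cells. The deletion is germline while the reference is conditional, which could exaggerate its effect, but that is secondary for a factor acting mainly within the B lineage.

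Protein abundance is harder to dismiss. Suppose the C-terminal domain binds no cofactor whatsoever, but removing it makes the protein fold poorly or turn over faster. Because this factor is dosage-sensitive, we could see fewer B cells and weaker target expression, easily passing the halfway threshold. Both founder lines would agree, since they share the defect. RNA-seq could reveal an unstable transcript, but normal messenger levels would tell us little about protein. Conversely, a stabilised truncation could mask a real loss of function and wrongly send us to the central region.

We can separate these possibilities using mice already planned. If nuclear protein is normal, a strong phenotype points towards a function of the domain. If it is reduced, we need to know what the same reduction in intact protein would do. Null heterozygotes could provide that comparison if their measured level is similar.

I am fairly confident that the present rule risks mistaking a dosage effect for a cofactor requirement. We should add one check before committing: quantify nuclear protein in sorted pro-B cells, using an antibody against a retained region and the knockout as background. If levels match wild type, we apply the threshold as planned. If they differ, we defer the investment until mutant and intact protein have been compared at matched abundance.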